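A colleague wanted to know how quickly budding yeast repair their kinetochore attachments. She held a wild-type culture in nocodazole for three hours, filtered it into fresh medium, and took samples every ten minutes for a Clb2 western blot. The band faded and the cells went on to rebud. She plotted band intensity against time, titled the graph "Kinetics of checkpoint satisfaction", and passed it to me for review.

Most people would start by reading the fading band as recovery, but it establishes only APC/C activation. Slippage remains common after washout, and over half of the cells that destroy Clb2 may start with Mad2 still at kinetochores. Rebudding does not exclude this. She should retitle the graph "Clb2 degradation (APC/C activation)" and state that attachment is unknown and slippage may predominate. To measure satisfaction, she needs to film Mad2-GFP with Clb2-mCherry and count only cells whose Mad2 has returned to its G1 baseline when Clb2 starts falling.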